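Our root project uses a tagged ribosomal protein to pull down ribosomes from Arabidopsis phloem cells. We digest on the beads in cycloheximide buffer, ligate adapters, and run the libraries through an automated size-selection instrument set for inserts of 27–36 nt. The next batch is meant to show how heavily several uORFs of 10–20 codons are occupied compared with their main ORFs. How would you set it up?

Reset the instrument for 20–38 nt inserts. Your setting rejects the 21–25 nt footprints of ribosomes with empty A-sites, which cycloheximide does not eliminate. Usually a minority, they approach half depending on the lab. They can cluster near starts, and one lab's evidence adds stops and leaders, so losing them probably understates your uORFs, if only a little.

Findings elsewhere are mixed, so test this in your pull-downs. Verify that short reads are periodic, then compute each uORF-to-main-ORF density ratio with and without them. The difference shows what the old setting cost.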